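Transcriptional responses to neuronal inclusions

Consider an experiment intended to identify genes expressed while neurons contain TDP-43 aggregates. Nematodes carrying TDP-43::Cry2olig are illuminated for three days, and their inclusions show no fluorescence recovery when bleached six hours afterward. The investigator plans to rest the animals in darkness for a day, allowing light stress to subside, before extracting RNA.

This harvest may capture recovery. Bleaching tests exchange over minutes, and immobile inclusions can nevertheless dissolve after roughly twelve dark hours, eventually leaving mainly nuclear fluorescence. Because laboratories report differing outcomes, measure the lifetime before choosing a harvest time.

Image separate groups at 0, 1, 6, 12, 16 and 24 hours. Express each mean inclusion count, minus its age-matched unilluminated background, as a fraction of the starting difference. Extract RNA while this fraction remains near one, verifying inclusions in siblings. Until then, harvest at lights-off and control for light stress with illuminated Cry2olig-only animals.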